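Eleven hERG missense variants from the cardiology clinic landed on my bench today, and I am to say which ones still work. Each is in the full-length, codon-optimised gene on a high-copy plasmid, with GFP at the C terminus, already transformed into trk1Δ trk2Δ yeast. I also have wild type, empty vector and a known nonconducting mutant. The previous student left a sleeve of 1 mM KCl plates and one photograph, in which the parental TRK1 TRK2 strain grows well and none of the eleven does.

A quick write-up would call all eleven inactive, when normal hERG would probably fail on those plates too. The parental strain proves nothing, because its transporters manage on trace potassium. hERG helps only a little and needs around 5–10 mM, just beneath the level at which the mutant host copes unaided.

My first job is to find that level. Wild type and vector go side by side through 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl in inducing medium at pH 6.0. I'll pregrow at 100 mM, wash thoroughly, seed at OD 0.05, and read for four or five days on the room-temperature reader. After taking slopes of log blank-corrected OD, I'll keep the concentration with the widest repeatable gap over a nearly flat vector.

Only then will I score the eleven against both controls, checking their health at 100 mM. Others have had mixed success, so my own titration must confirm the range. I can't assume it separates patient alleles either, so the nonconducting mutant goes on every plate.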